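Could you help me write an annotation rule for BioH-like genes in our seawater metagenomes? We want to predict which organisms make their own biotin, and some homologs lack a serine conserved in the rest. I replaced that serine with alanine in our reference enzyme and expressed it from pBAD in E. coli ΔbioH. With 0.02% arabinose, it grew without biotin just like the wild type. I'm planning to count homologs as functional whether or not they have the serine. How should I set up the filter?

Your filter depends on that serine being dispensable, which an induced plate cannot establish. Biotin demand is so small that plenty of nearly dead enzyme can satisfy it. You could end up crediting organisms with a step they cannot perform.

First, streak the mutant, wild type and empty vector on M9 containing 0.2% glycerol, 0.05% vitamin-free Casamino acids, antibiotic and 0.1 U/mL avidin, with no arabinose. Include an induced plate and a biotin plate without avidin. The uninduced plate decides, as long as the wild type grows well and the vector fails. If the wild type needs induction, titrate to the minimum.

If the mutant grows only with extra induction, treat the serine as a likely nucleophile. Require it at that alignment position, and flag homologs lacking it as doubtful. If the mutant still grows uninduced, lower expression with glucose, rechecking the wild type, before relaxing the rule.

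Rescue of nucleophile mutants is sparsely documented, and instability can mimic it, so verify folding and compare purified proteins across a dilution series before releasing annotations.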